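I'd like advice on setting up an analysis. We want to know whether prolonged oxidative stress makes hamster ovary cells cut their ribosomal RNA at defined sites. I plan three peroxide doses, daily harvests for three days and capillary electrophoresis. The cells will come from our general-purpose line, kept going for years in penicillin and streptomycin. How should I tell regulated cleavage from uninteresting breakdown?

Start with the assumption that a workhorse line contains only what you think it does. Old stocks often harbour functions nobody has looked for, and these can supply the very signal an experiment seeks. Bacterial geneticists meet this when a resident kanamycin resistance cassette also gives some protection from gentamicin, possibly because its enzyme acts on both. Cells then survive selection without gaining the new gene.

Your hoped-for signal is a set of sharp bands, and a possible unplanned source is Mycoplasma, which your antibiotics won't reliably exclude. With chemotherapy, clean cells typically produce diffuse fragments, and infection can replace them with discrete ones. I can't say that peroxide-treated hamster cells behave likewise, but if they do, you would overstate how specific their response is.

So don't sort the traces by neatness. Save material from the cultures you harvest, and test it for Mycoplasma by PCR before attaching a mechanism to any sharp band. A positive result means repeating in clean cells, or in cured cells that have retested negative. Bands that remain can be followed up by northern blotting with probes for both ends of 28S rRNA. Extract untreated controls with every harvest, too. If they are intact and the smear builds with dose and time, count that smear as a real response.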